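It is easy to read "sterile-filtered seawater" and assume that every microbe has been caught. In fact, many of the smallest slip through a standard filter, so a census of the membrane shortchanges them. Looking harder at the membrane won't help, because the missing cells are in the liquid that ran through.

Any collection method can distort a community in this way if the trait that decides capture also differs among its members.

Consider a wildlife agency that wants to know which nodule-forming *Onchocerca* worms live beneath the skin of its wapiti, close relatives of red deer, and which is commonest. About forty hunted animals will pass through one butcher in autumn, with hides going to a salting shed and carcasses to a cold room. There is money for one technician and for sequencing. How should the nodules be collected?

The butcher's knife is this survey's filter, although it sorts by attachment instead of size. In red deer, nodules of *O. jakutensis* lift off with the hide, and those of *O. flexuosa* usually remain in the fascia, the fibrous wrapping of the back muscles. Wapiti need not follow suit, but if they do, a technician stationed in the shed could overlook a common species altogether.

There is no finer filter to buy here, so the technician must inspect both sides of the cut. That means attending skinning, before trimming, and giving hide and carcass the same number. The search should cover the inner hide, particularly the lower back and thighs, then the carcass from shoulder blades to sacrum, and its thighs too. Identifying worms by anatomy and DNA, with the surface recorded for each, should reveal whether skinning divides the species in wapiti.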